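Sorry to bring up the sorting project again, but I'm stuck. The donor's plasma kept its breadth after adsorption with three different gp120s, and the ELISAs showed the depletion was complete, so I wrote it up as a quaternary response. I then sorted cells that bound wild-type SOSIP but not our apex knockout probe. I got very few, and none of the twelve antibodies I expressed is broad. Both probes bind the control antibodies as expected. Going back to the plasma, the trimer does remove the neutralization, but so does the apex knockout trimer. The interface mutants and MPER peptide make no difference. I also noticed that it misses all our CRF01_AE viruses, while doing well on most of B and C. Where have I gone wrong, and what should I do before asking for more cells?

My best bet is a V3 glycan response that your gp120s failed to capture. CRF01_AE viruses mostly lack the N332 glycan, which fits your gap. The misstep was going from gp120 resistance to an apex probe: the ELISAs only show that you removed antibodies binding those particular proteins. N332-dependent plasma can resist gp120 adsorption even though the familiar monoclonals bind monomers, perhaps through trimer preference or glycan differences. How often is uncertain, so check your donor directly. Since the knockout trimer also removes neutralization, your cells probably bound both probes and were gated out.

Test the plasma on N332 knockouts in at least four sensitive viruses across subtypes, with N301 and N160 knockouts alongside and PGT121 and PGT128 as controls. Include double knockouts, such as N332 with N295 or N301, because these antibodies can use neighboring glycans. A consistent drop of threefold or more is convincing, and gaining neutralization of an AE virus after moving its glycan from 334 to 332 would strengthen the case. Also check whether your gp120s carry N332 and bind those controls, though passing doesn't guarantee they capture your donor's antibodies.

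If the knockouts are negative, consider an apex antibody that tolerates your probe's mutations, tested with N160, R166, K169 and K171 mutants, or less likely a trimer-preferring CD4 binding site response, tested with loop D mutants. Polyclonal EM on your SOSIP is the fallback.

Before requesting cells, confirm that the wild-type trimer depletes neutralization and your new knockout leaves it behind. Then sort with that pair, keeping and indexing the double positives. If mapping stays unclear, use two heterologous trimers without a negative gate. Meanwhile, revise the write-up to say "trimer-adsorbable, not depleted by the gp120s tested."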